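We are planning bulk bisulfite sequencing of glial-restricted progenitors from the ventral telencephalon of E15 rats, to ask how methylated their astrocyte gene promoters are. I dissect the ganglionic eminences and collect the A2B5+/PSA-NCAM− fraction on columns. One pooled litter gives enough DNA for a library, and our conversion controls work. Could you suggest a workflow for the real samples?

First, stain a freshly selected aliquot for βIII-tubulin. Telencephalic neurons can be A2B5+/PSA-NCAM−, so they survive any number of column runs, and each contributes its genome to your methylation average. They form the large majority in dorsal isolates, but you need your own ventral figure. If you find none, extract directly.

If they are present, remove them by growth conditions. Culture the fraction at 37°C on fibronectin/laminin, using serum-free DMEM/F12, N2-type supplements and 10 ng/mL bFGF. Allow about seven days and two passages, discarding nonadherent cells each time. Neurons adhere less firmly than progenitors and fare badly in this medium. PDGF-AA cannot stand in for bFGF, and serum would drive astrocyte differentiation.

Extract once a companion culture shows no βIII-tubulin staining in 300 cells, keeping timing and passages equal between litters. Verify separately that the cells can produce astrocytes and oligodendrocytes but no neurons.

Methylation may change during expansion, so label the samples accordingly. If you need the embryonic state itself, pilot fixing fresh cells and sorting the βIII-tubulin-negative ones.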